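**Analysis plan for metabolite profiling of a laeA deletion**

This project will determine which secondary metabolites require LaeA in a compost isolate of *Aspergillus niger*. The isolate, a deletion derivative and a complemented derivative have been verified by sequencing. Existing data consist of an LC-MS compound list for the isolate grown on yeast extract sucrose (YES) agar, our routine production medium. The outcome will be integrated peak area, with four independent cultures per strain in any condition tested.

Whether a metabolite needs LaeA depends on what the fungus is grown on. Asperrubrol, atromentin and JBIR86 need it on Czapek yeast autolysate (CYA) agar but are made without it on YES. Because YES alone would undercount dependent compounds, CYA will supply the primary comparison. A secondary YES comparison will check for bypass, which has not been established across lineages.

Plates will be sampled after seven dark days at 25 °C, a workable but unoptimized interval. Three plugs per plate will be extracted using ethyl acetate, dichloromethane and methanol, then dried and transferred into methanol.

Features will be collected from all strains. Within each medium, we will divide mean deletion area by mean parental area, listing complete losses and new peaks separately. Media will never be pooled.

Reproducible changes reversed by complementation will count as hits. Unchanged compounds will be described as not requiring LaeA on that medium, and compounds undetected in both strains as untested. A missing expected loss will prompt a leaner medium, while differing culture pH will prompt a repeat at controlled pH.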